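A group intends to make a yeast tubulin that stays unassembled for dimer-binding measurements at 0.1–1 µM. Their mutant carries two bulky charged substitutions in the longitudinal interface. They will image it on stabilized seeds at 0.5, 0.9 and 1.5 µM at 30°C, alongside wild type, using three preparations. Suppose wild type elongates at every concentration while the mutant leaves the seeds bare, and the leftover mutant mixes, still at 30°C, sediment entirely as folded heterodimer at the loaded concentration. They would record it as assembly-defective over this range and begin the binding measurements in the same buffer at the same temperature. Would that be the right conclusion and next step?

A mutant dimer is thawed, diluted into assembly buffer and warmed to 30°C. Two bulky charged substitutions could destabilize it during that wait, so that it unfolds, separates into subunits or clumps. Any of these would leave seeds bare for an uninteresting reason. Yet the leftover mixes, held at the same temperature, sediment entirely as folded heterodimer, which excludes those fates.

Could it have disappeared onto the tube wall? Recovery at the loaded concentration says it did not. The imaging chamber offers another surface, but wild type grows there even at 0.5 µM, so the mutant at 1.5 µM would have to suffer a selective loss of more than two thirds to explain the result. Nothing in its solution behavior suggests that.

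Now the dimer reaches a seed. Wild-type elongation at every concentration shows that the ends, nucleotide, buffer and imaging all support visible growth. The mutant may dock briefly through its unaltered face, but a disrupted longitudinal contact would keep the next dimer from building on it. A single terminal layer could escape detection, though that would still be a failure to elongate. Three preparations make one bad batch an implausible explanation.

Might it instead form small oligomers away from the seeds, invisible under the microscope? Those would sediment faster than heterodimer, and none appear. Because the samples stay warm, there is also no chilling step in which a polymer could fall apart before being measured.

Finally, the dimer enters the binding experiment, where it finds the same buffer and temperature. The highest concentration, 1 µM, lies below the highest tested, and going down to 0.1 µM makes self-assembly less favorable still. A binding partner could alter its behavior, but that belongs to the interaction being measured, and the proposed description claims nothing beyond the conditions examined.

On those results, recording the mutant as assembly-defective over this range is justified, and the group should begin the binding measurements as planned.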